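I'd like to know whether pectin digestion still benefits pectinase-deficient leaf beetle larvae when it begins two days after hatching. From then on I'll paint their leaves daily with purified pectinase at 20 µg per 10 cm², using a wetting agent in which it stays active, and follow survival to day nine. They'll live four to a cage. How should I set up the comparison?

Most people would first ask whether the wetting agent spoils the enzyme, but you have that covered.

I'm more interested in the fact that you can't deliver the function without also delivering its physical bulk. An untreated comparison lumps the two together. In jellyfish embryos, a poorly integrated graft can reorient surrounding cells, probably by strain or altered adhesion, and the gene silenced in it gets the blame.

Your equivalent of the graft is a coat of protein, which probably feeds larvae that can't get into leaf cells. You could conclude that late digestion works when you had only provided a late meal.

Given from hatching, even this small dose of inactive protein partly rescues survival, so plan for that with a delayed start too. Start four treatments on day two: vehicle, active enzyme, boiled enzyme checked for inactivity, and albumin, with protein masses equal. Pilot them, expecting the last two to be intermediate, then size groups for the smallest gap that matters, allowing for shared cages. Albumin against vehicle will estimate the meal's value. Claim a benefit from late digestion only if active enzyme beats boiled.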